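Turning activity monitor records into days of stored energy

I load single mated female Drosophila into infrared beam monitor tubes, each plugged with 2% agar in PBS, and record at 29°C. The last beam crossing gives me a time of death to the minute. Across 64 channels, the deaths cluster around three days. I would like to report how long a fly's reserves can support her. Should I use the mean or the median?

Use the median and show the curve, but change the plugs first. Flies on PBS can die sooner than their fuel supply dictates, possibly by days. The monitor will time those early deaths precisely, and tight clustering won't expose a bias shared by every tube.

1. Make plugs from the mineral base of the holidic diet. For a litre, autoclave 20 g agar with 850 mL purified water and let it fall to 60°C. Add 100 mL sterile buffer made with 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃.

2. Using one stock per salt, add 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Complete the litre with water and add no other nutrients. Look up the holidic recipe to check my recollection.

3. Plan for a longer recording at 65% humidity. About ten days is the upper range at 29°C, so expect a shorter median. Supply fresh tubes every two days, watch for drying plugs and confirm apparent deaths twice daily.

4. Spread four media across each monitor: mineral, PBS, plain water agar, and mineral without acetic acid at the same pH. The acid provides roughly 10 kcal/L, although the benefit seems largely independent of that. Evidence is sparse, so this is your own check. A gap between calorie-free media means that the earlier deaths involve more than reserves.

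5. Keep extra tubes for triglyceride and glycogen assays near death. If you also dissect, use a pilot curve to schedule samples through at least day seven. Oenocytes gain lipid for about three days and later lose it, while small droplets appear in nearby fat body after about day five.

Label your estimate with its medium, strain, sex and temperature. No general multiplier can correct the recordings you already have.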